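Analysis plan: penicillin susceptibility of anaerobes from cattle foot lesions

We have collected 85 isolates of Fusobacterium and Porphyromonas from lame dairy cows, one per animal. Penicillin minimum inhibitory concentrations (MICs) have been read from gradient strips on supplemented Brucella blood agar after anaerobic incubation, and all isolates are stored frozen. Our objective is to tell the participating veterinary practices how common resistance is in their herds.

The primary estimate will come from reference agar dilution, because strips can place penicillin MICs too low in fastidious anaerobes. We will retest all 85 isolates, including every one scored susceptible, using the same breakpoint. Missed resistance can only be found in that susceptible group. Prevalence will be the number resistant by agar dilution divided by 85.

Strips may overlook around half of resistant isolates, but evidence for that size is thin, so no correction factor will be applied. Interim strip figures will be labeled probable underestimates, and we will not describe resistance as uncommon before retesting.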